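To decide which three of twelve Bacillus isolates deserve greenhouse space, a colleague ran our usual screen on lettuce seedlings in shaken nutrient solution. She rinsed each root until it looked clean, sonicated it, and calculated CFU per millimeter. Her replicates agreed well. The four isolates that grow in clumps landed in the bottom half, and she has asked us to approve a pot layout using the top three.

The shortlist should wait. Clumping Bacillus can coat roots in thick, fragile biofilm, so rinsing until clean may have discarded most of those isolates' cells, which sonication cannot recover. She should rescreen with two gentle dips per root and take pictures before and after. She should also pair each colonized seedling with a sterile one in fresh solution and count that partner's root bacteria after 48 hours of gentle shaking. If the order changes and the pictures show substantial stripping, the partner counts should weigh more in allocating pots.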